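In at least one Vibrio cholerae strain, changing a particular four of the six tail tyrosines of the self-phosphorylating, oligomer-forming kinase VpsO to phenylalanine cuts biofilm polysaccharide output roughly 25-fold compared with the parent. A catalytically dead kinase with its tail intact raises output instead. The usual reading treats phenylalanine as unphosphorylated tyrosine and concludes that phosphorylation promotes production. That gets the direction backwards, and deleting the kinase misleads too, since it nearly eliminates output.

Overall, phosphorylation by this kinase inhibits production. Deleting or inactivating its partner phosphatase raises phosphorylation and lowers output, and the dead kinase overrides the colony defect of the phosphatase deletion.

The tail substitutions likely lower output by weakening the kinase oligomer, as phosphorylation does. Phenylalanine might imitate phosphotyrosine by removing a hydroxyl contact between subunits, but this is unproven. The substitutions could instead simply damage a tail function needed for production.

Either way, infer the direction with all tyrosines intact by default. A workable recipe compares the parent with a Walker A lysine-to-alanine kinase, a phosphatase deletion or catalytic cysteine-to-serine mutant, and the dead kinase combined with the phosphatase deletion. Blot for phosphotyrosine and kinase protein, since these mutations also change kinase abundance. Confirm loss of phosphorylation in the double mutant, because even wild-type signal can be undetectable with the phosphatase present. These strains do not identify which tyrosines matter. Measure the polysaccharide directly, for example by immunoblotting spotted dilutions, because colony appearance can hide an increase and biofilm competition can hide a decrease.

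The four-site mutant and the dead kinase also go opposite ways in flow-cell biofilm competition. Changing just the last tail tyrosine lowers output about threefold, and phenylalanine at phosphorylated sites outside the tail can lower it too. Not every substitution shows the reversal: judged only by colony appearance, the other five single tail changes have little effect, and one pair resembles the dead kinase. The reversal is unproven in other kinases and species, so check there before trusting a phenylalanine mutant.

To check, measure output and kinase protein for the parent, the dead kinase and your phenylalanine mutant in at least three independent cultures. If both mutants shift output the same way, and loss of kinase protein cannot explain the shift, provisionally use the substitution as an unphosphorylated mimic. Otherwise, do not rely on it, and take the direction from the dead kinase, the phosphatase mutant and their combination.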